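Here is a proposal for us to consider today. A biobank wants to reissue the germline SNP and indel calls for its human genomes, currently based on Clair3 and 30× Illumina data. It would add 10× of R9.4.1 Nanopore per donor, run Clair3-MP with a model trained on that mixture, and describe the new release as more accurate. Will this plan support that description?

It won't. You should expect the new release to have about three times the error of the old one, even with that training. Laboratories do get different results here, so the claim needs a direct test. Take a truth sample the models have never seen, matched to the biobank's chemistry and coverage. Call it jointly and with your best caller for each platform, then compare one minus F1, once for SNPs and once for indels. Until the joint calls win that comparison, the biobank should keep its Illumina-only release.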